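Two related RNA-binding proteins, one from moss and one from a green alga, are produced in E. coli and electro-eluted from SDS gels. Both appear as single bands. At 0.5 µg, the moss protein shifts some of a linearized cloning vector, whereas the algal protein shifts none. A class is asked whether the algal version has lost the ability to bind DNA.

**What else could explain the difference?**

Either preparation may contain host RNA, which can outlast denaturing purification and conceal DNA binding. This is documented for few proteins and needs testing here.

**Which lanes would distinguish the explanations?**

Run dose series of each protein with and without prior RNase digestion. Include vector plus RNase, which must show no shift.

**When does a negative become credible?**

It counts once the digested protein proves soluble and RNA-free by gel and A260/280. Residual RNA or precipitation calls for trying anion exchange, or column-bound urea washing and refolding, before retesting.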